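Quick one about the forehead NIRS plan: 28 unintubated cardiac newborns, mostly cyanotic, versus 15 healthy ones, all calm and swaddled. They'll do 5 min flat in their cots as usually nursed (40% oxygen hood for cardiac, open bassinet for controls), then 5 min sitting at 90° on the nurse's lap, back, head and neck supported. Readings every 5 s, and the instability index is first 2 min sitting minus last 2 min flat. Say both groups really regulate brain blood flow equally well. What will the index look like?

The cardiac group's index will probably be more negative, with controls near zero, despite equal regulation. Moving onto the nurse's lap takes the cardiac babies out of their 40% hood, while controls breathe room air throughout. Forehead NIRS follows arterial saturation as well as blood flow, and newborn lungs lose the extra oxygen within tens of seconds, well inside your two-minute window. Shunting blunts the response to oxygen, but cyanotic babies sit on the steep part of the dissociation curve, so a fall of roughly a few points is plausible and would look like instability. Agree with the clinical team on keeping inspired oxygen constant in both positions, and record right-hand pulse oximetry alongside.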